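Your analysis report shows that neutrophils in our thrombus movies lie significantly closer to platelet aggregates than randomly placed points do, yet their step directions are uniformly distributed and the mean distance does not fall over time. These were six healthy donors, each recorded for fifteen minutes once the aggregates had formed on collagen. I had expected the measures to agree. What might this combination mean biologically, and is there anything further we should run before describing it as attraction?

The likeliest explanation is that neutrophils are preferentially captured or retained at aggregates, then crawl randomly. The measures can disagree because position reflects where cells landed, while steps reflect what they did afterwards. Any approach may also have finished before filming.

Was whole blood still flowing during recording? Rinsing or stopping flow slows neutrophils and removes their upstream bias, probably because attractants from growing thrombi fade. Previously attracted cells could then remain close but wander.

I'd run three checks, donor by donor:

1. Compare where cells first appear with random points restricted to accessible surface. Enrichment on landing supports capture.
2. Compare speed and residence time near and far from aggregates. Local slowing supports retention.
3. Measure step direction relative to flow and the nearest aggregate edge, split by distance and by upstream or downstream position, since pooling can hide a local bias.

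If blood wasn't flowing, or those are inconclusive, film during aggregate growth with continuous whole blood at about 100 s⁻¹. Unless a directional bias emerges, describe it as "preferential localisation near aggregates without detectable directed migration".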